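When you co-stain fixed developing mouse heart for phosphorylated and total vinculin, expect different patterns. Staining for pY822 is mainly punctate and cytoplasmic, while total-vinculin monoclonal staining marks adhesions. The puncta disappear in newborn hearts carrying the non-phosphorylatable Y822F mutation, so they depend on that vinculin residue. Masking on total vinculin, imaging only junctions, or dismissing unmatched puncta as background would discard much of the specific signal.

Phosphorylation may change vinculin's conformation so that monoclonals such as V9131 and V4505 cannot bind. Alternatively, the puncta may hold too little vinculin to show beside bright adhesions, or a fragment lacking those epitopes. The same precautions apply in each case.

The mismatch occurs in cryosections fixed in 4% paraformaldehyde and permeabilized with 0.1% Triton X-100. Phospho-signal is strong at embryonic day 13.5, abundant around birth, and low by postnatal day 14. Its location depends on context: in adult rat infarct border zones, one to two weeks after injury, pY822 rises in the cytoplasm and also concentrates at intercalated discs. For other tissues, fixatives or phosphosites, the mismatch is not established, but analyze without a total-protein mask by default, since that costs little.

The monoclonals remain suitable for locating adhesions, intercalated discs and costameres. Normalizing to total vinculin on denaturing immunoblots also remains appropriate for relative trends. In sections, however, do not read pixelwise phospho-to-total ratios as the fraction phosphorylated.

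To validate your staining, include single-stain and no-primary controls, and use age-matched homozygous Y822F tissue as the negative control for specificity. Without that tissue, use phosphatase treatment, which tests dependence on phosphate but does not identify the protein.

One way to localize the signal is to mark cardiomyocytes with alpha-actinin or junctions with N-cadherin, then view thin confocal projections as separate channels and a merge. Whichever markers you choose, frame whole cells, set thresholds from your negative controls, and measure pY822 across both cytoplasm and junctions, whether or not it overlaps total vinculin.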